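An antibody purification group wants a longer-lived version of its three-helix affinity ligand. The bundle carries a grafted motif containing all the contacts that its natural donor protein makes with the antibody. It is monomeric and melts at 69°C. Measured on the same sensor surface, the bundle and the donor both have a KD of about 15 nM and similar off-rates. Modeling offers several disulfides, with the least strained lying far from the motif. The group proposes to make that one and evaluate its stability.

Whether crosslink placement needs a wider affinity search follows from how the measured KD arises.

1. Let a fraction f of the free bundle have the binding-competent shape. The remainder includes unfolded molecules and folded ones with displaced helices.
2. If only the competent form binds, intrinsic KD = f × [free bundle] × [free antibody sites] / [complex].
3. The instrument counts all free bundle alike, so apparent KD = intrinsic KD / f.
4. A disulfide that acts by favoring the competent shape can at most raise f to one. Its greatest possible gain is therefore 1/f.

When a graft binds far more weakly than a natural protein making the same contacts, f may be small despite a high melting temperature. Tying the far ends of the motif-bearing helices can then give a gain above tenfold. Although that mechanism is inferred from sparse evidence, it warrants comparing bonds at several locations in such cases.

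Here, the graft retains every contact and already matches the donor. Taking the donor's KD as an estimate of the intrinsic value gives f ≈ 15/15 = 1. There is no sign of an affinity deficit for a crosslink to recover, and the group can proceed as proposed.

First, confirm that the chosen pair has a Cβ separation of about 3.5–4.5 Å and χ3 near ±90°, and replaces no residue that contacts the antibody or shapes the motif. Next, express and oxidize the variant, and exclude linked dimers by nonreducing electrophoresis. Compare its melting curve and storage survival with the parent's. Finally, run the normal binding check beside the parent, using a twofold series centered on 15 nM, because any mutation can do harm. If stability improves and binding is retained, adopt it.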